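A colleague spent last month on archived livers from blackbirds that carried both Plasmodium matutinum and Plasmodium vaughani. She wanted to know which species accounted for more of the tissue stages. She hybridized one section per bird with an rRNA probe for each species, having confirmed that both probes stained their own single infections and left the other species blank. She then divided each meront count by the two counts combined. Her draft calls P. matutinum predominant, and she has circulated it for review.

Her denominator contains only meronts that the two probes managed to label. Probes can pass her controls yet miss parasites in mixed infections, which flatters the better-detected species. Because such losses are inconsistent, every liver needs an adjacent section stained with a genus-wide Plasmodium probe. From matching regions, she should obtain meront densities for P. matutinum (A), P. vaughani (B) and the genus (G), then report 1 − (A + B)/G as unassigned. If that gap exceeds the variation between repeated genus sections, her conclusion stands only where A/G is clearly above half.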